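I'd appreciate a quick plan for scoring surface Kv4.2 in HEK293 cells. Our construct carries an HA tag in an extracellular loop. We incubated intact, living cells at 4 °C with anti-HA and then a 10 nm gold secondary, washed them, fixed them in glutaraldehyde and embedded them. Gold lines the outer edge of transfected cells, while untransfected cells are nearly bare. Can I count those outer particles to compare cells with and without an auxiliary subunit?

Yes, count the outer particles. An immunogen can be a poor guide to the labeled side when antibodies are applied to fixed, permeabilized tissue. The Kv4.2 antibody K57/1, for example, labels the cytoplasmic side in aldehyde-fixed rodent brain despite being raised against an extracellular loop. Your antibodies bound to intact living cells and the excess was washed away before fixation. They had no access to the cytoplasm, and the cold suppressed endocytosis, so the usual surface analysis applies.

1. Code the samples so that the scorer does not know the condition.
2. Sample cell profiles systematically from a random start, using stretches where the plasma membrane is sharply defined.
3. Count gold within about 30 nm of the outer surface to allow for the antibodies' reach, keeping that distance constant throughout.
4. Divide by membrane length and subtract the density on untransfected cells.
5. Compare conditions using independent transfections as replicates.

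Report the result as relative surface labeling, since each particle need not represent one channel. You need no additional experiment to determine the side.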